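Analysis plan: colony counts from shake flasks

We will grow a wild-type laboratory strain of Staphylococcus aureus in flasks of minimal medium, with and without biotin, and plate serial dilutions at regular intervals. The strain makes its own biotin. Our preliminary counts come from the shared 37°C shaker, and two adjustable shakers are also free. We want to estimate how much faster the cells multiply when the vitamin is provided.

The primary comparison will be made at 30°C, with additional flask pairs at 37°C and 45°C. Making a vitamin can be costly without limiting growth, so supplementation may do nothing at the optimum yet shorten doubling time by about a third in cooler cultures. Counts from 37°C alone could miss the benefit entirely.

Medium will be treated with streptavidin to remove trace biotin. Washed, heavily diluted cells will then receive either no biotin or 4 nM. A biotin synthesis mutant, which should grow only when supplemented, will verify the medium. Sampling at 30°C will cover about 40 hours and continue longer if the slower flask requires it.

For each flask, we will regress ln(CFU/mL) on time during exponential growth and calculate doubling time as ln2/slope. The effect will be reported separately for each temperature, with the medium named.

Findings differ between laboratories, so we will check the pattern in independent repeats. If the control works but the wild type is unresponsive, we will examine another temperature before declaring biotin unhelpful.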